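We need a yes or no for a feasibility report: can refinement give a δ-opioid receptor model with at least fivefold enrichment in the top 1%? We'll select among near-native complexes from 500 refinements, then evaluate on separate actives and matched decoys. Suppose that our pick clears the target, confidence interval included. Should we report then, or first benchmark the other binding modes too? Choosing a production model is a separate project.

Most readers would worry about selecting and evaluating on the same ligands, but your separate set deals with that. Less obviously, you exclude candidates for looking atypical, which can remove real successes, as when tumour nuclei rich in mitochondrial RNA are thrown out although many are cancer cells. Among receptor models, one with a flipped ligand or a missing canonical contact can screen best, probably because its empty pocket fits other actives. A search for the best model should therefore sample every interaction-fingerprint cluster.

Your filter may well discard a better pocket. To change your answer, though, that loss would have to leave you with no model above the target. You are supposing that you have one, and nothing found among the rejects could turn that yes into a no. Report it then, with its enrichment and interval, and skip the extra benchmarking.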